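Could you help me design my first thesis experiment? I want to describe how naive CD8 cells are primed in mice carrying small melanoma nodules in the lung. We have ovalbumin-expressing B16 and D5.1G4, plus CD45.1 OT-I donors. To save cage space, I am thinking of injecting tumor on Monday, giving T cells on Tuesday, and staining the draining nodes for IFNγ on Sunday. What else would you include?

Above all, I would include a transfer a week after the tumor goes in. Your Tuesday cells will encounter freshly injected melanoma and can respond well. Cells arriving once nodules are established can be activated yet seldom make IFNγ, even with no tumor in the node. Nobody has settled why, and labs have reached different answers even with B16 in the lung, so find out what your own mice do.

Give each tumor recipient 4 × 10^5 cells intravenously. Transfer 2 × 10^6 dye-labeled OT-I cells on day 1 or day 7, and into some mice with no tumor. Add day 14 if you also want to examine invaded nodes. Use both lines, because B16 can invade during the second week and D5.1G4 gives you a noninvasive comparison, though it may differ in other respects.

Measure recognition and function separately. Take some mice at 24 hours for CD69, and their counterparts at five days for dye dilution and IFNγ. Before the cytokine stain, incubate node cells for five hours with secretion inhibitors and dendritic cells pulsed with cognate peptide at 1 μg/mL. Include IL-4, IL-5, IL-9, IL-10 and IL-17 to catch alternative differentiation.

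Save part of each node for Trp2 quantitative PCR, normalized to Gapdh. Define background, then calibrate with 1, 10, 100 and 1,000 melanoma cells mixed into roughly 10^6 node cells. Expect reliable detection down to about ten, so smaller numbers could escape you. Back this up by culturing node cells for three days.

A lack of division calls for checking antigen supply, and failure on day 1 as well calls for testing the assay in immunized mice. If both transfers give equally good IFNγ, report no defect at day 7. If the later cells divide in clean nodes but make little, build your thesis on established tumors and use Tuesday's group as the positive control.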